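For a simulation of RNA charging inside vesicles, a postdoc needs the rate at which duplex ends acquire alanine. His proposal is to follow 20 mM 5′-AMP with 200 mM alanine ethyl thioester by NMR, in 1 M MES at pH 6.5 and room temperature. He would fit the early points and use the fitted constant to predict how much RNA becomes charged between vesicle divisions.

Replace the AMP with 20 mM unprotected adenosine, keeping everything else. A 5′-phosphate monoester greatly reduces ester yield at the diol, presumably by raising its pKa, whereas RNA termini react well. His simulation would therefore be built on an unrepresentative substrate. Adenosine behaves much like phosphodiesters, with negligible acylation at its 5′-hydroxyl.

Because labs report differing results, he should first compare yields and sites for adenosine, AMP and a short duplex in parallel, measuring each pH. He should fit the adenosine time course if it matches the duplex, and measure duplex kinetics if it does not.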